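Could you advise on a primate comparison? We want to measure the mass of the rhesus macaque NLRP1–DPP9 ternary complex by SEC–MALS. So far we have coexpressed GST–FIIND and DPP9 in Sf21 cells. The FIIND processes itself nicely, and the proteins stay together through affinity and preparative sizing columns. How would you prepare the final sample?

Most people would simply scale up that culture. However, human FIIND keeps hold of its UPA after cleavage, and yours may too. That yields a weak binary complex, which copurifies but dissociates during SEC–MALS, leaving DPP9 dimer near 200 kDa.

Supply free UPA from a third virus, fusing SUMO directly to the equivalent of human residue 1213. Purify identically, inject at 0.5–1 mg/ml, and look for a leading peak near 250–265 kDa. Even the human findings are mixed, so check that this peak requires SUMO–UPA by also running your present sample.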